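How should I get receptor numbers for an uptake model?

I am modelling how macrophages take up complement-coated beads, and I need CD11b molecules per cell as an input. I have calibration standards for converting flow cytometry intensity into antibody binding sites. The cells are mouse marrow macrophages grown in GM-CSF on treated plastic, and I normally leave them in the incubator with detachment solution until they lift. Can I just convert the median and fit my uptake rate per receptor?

Fix the harvest first. If that solution is Accutase, using it warm reduces CD11b staining, so you would undercount receptors and overestimate uptake per receptor. Calibration cannot restore the missing signal. Give rinsed cells just ten minutes in room-temperature Accutase, move whatever lifts into cold medium with serum, and add the rest by gentle scraping. Resist waiting longer, even with lots still stuck. The size of the loss is not well established, so before fitting, confirm that live cells stain as brightly as those scraped after 15 minutes in EDTA on ice.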